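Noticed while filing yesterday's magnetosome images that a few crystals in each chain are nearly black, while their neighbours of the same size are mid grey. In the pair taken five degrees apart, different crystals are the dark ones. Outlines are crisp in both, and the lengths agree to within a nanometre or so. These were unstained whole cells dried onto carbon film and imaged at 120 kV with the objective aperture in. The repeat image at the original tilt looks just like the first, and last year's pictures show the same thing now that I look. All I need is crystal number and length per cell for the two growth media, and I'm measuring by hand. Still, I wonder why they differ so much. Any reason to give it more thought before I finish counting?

No, carry on counting. This is ordinary diffraction contrast. Each magnetosome is usually a single crystal, oriented a little differently from its neighbours. Those that happen to lie near a strong Bragg condition or zone axis diffract many electrons outside the objective aperture, so they look nearly black. The rest diffract less and look grey.

Bragg angles at 120 kV are under a degree for the strong reflections, so a five degree tilt is plenty to change which crystals are dark. Getting the original picture back on returning to the original tilt confirms it, since differences in composition wouldn't swap between crystals and beam damage wouldn't reverse. You have already done the test I would have suggested.

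With crisp outlines and lengths agreeing to about a nanometre, your comparison of the two media is unaffected. Count and measure dark and grey crystals alike, using the same edge criterion for both, and keep the tilt pair in case a reviewer asks the same question.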